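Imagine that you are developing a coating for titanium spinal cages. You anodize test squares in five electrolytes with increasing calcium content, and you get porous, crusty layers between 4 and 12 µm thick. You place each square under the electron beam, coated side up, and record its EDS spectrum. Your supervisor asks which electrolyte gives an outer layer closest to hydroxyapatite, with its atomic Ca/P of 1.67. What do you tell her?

A rough anodized coating can give a Ca/P up to about 0.5 higher from above than in cross-section. That is roughly three times the difference between tricalcium phosphate and hydroxyapatite, and it changes from coating to coating. Your apparent winner could therefore be wrong. Calcium-rich deposits might contribute, or the bumps might absorb phosphorus X-rays, but neither explanation has been tested.

So tell her you need sections. Collect diffraction patterns first, then cut across each coating, set it in conductive resin, and polish it flat without losing the edge. Scan from the metal outward at 12 kV along at least three separate lines.

Watch titanium fall while calcium and phosphorus reach a plateau. That is your outer layer, and it ends where both drop into resin. Average its final 2 µm, or less if the layer is narrower, ignoring holes. Divide mean calcium atomic percent by mean phosphorus atomic percent for each line, and give each electrolyte a mean and spread.

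This approach rests on limited agreement with diffraction, so check your own patterns. Show her the face-on figures as well, since wet preparation can dissolve calcium salts.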